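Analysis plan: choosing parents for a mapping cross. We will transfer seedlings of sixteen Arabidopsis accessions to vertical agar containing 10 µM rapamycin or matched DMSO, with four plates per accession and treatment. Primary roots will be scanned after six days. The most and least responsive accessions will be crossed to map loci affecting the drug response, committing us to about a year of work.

Parents will be ranked while rapamycin is still acting. Its effect can vanish within two days, possibly through precipitation, so six-day totals could squeeze different accessions together. Evidence for this fading is limited, so we will check its timing on our medium.

We will mark root tips at transfer and every 24 hours. For each accession and day, R will be mean treated growth divided by its own mean DMSO growth that day. If R returns towards 1, one shared early window, probably days one and two, will determine the ranking. If inhibition holds steady, totals will suffice.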